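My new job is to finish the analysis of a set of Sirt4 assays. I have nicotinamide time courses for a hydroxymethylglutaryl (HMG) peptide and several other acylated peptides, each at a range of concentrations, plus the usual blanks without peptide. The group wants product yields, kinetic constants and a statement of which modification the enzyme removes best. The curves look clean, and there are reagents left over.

What I actually have is a record of NAD⁺ cleavage, which happens before any acyl group comes off. HMG peptide encourages Sirt4 to hydrolyze NAD⁺ without finishing the job, so I should expect only around two deacylations for every five nicotinamides. Reading the curves literally would make HMG removal look about 2.5 times too fast and could reorder the substrates.

Can the existing controls help? The blanks cannot, since they omit the very thing that stimulates the hydrolysis. Acetyl peptide should give about one product per nicotinamide, but that vouches for no other modification. Nor does being a good substrate ensure tight coupling. I need to measure the peptides themselves.

First, I will set up each enzyme and substrate pair again, following nicotinamide and peptide conversion in the same conditions and time window. Aliquots from the start and finish will go into an equal volume of 0.5% trifluoroacetic acid. Reverse-phase HPLC with standards will give me the modified and unmodified concentrations, once I account for that twofold dilution.

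Next, I will divide the deacylated peptide formed by the blank-subtracted nicotinamide to get the coupling fraction, f. I will trust it if substrate disappearance balances product appearance and acetyl comes out near 1. A low acetyl value would send me back to my calibration and peptide recovery.

Then I will see whether f holds steady at different times and substrate concentrations. If so, each yield becomes f × nicotinamide, and what remains is the starting peptide minus that yield. I will scale kcat and kcat/KM by f before ranking anything, and look at whether any published values I cite were treated likewise. If f drifts, I will take rates straight from HPLC product, which needs no correction.

Meanwhile I can pencil in 0.4 for the HMG peptide alone. The evidence behind it is slim, so I won't borrow it for other acyl groups, other sirtuins or full-length proteins.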